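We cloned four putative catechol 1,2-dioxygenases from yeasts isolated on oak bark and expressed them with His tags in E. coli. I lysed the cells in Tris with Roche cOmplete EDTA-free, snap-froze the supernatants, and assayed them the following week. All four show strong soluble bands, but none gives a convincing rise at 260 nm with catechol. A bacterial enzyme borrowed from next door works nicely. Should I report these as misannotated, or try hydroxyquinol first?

Your extracts met both cOmplete EDTA-free and a freezer before they met catechol. The cocktail can cut a yeast catechol dioxygenase to a few percent of its activity, and snap-freezing can eliminate activity by itself. The borrowed enzyme does not clear your buffer, since its sensitivity may differ. For now, record all four as "inconclusive, inhibitor interference suspected." These hazards are documented for a single enzyme, and the responsible ingredient is unknown, so check your own proteins as follows.

1. Grow new cultures and halve each fresh pellet. Lyse both halves cold, near pH 7.5 and without EDTA, giving only one the cocktail. This is the comparison that matters most. Desalting your old samples will not replace it, as the inhibition may not reverse.
2. Assay promptly, with nothing frozen. Even a day in the refrigerator may cost crude extract about half its activity.
3. Read 260 nm at 20-25°C in 50 mM Tris-HCl, pH 7.5, with about 0.5 mM catechol. Run empty-vector extract and your active control alongside.
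4. Subtract the empty-vector slope, then calculate U/mL as (absorbance change per minute × assay volume) / (16.8 × path length in cm × sample volume), with both volumes in the same units.
5. Return cocktail to a portion of the untreated lysate at your original dose and exposure time. If omission reveals activity and addition suppresses it, call that gene functional and revisit any other negatives.
6. If the unprotected protein degrades, try inhibitors individually in the same way, or move quickly to metal-affinity purification. Desalt the eluate and keep it at 4°C.

For any candidate that is still silent when fresh and free of inhibitor, look into iron loading, tag position and alternative substrates. Hydroxyquinol cleavage alone would not prove misannotation, because a true catechol dioxygenase can handle both compounds comparably well.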